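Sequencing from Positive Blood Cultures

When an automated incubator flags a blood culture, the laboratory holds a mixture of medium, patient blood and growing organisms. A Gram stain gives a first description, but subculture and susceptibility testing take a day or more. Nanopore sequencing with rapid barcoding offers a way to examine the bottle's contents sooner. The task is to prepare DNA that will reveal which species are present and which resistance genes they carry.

Begin extraction with untreated broth, omitting any preliminary differential spin, selective lysis or wash. Growth has already enriched the organisms, and human DNA usually makes up only about a third of the sequence. For a host fraction h, complete removal improves microbial yield by 1/(1−h), typically about 1.6-fold. That modest benefit puts the entire run at risk, because host depletion can produce impure DNA that rapidly destroys pores, and later cleanup may not rescue it.

1. Withdraw 1–1.5 mL within about a day of flagging.
2. Follow the standard QIAamp BiOstic Bacteremia protocol, including its pelleting, bead beating and inhibitor removal.
3. Quantify by fluorometry and read both absorbance ratios, since A260/280 can look normal in unusable DNA.
4. When A260/230 is below 2.2 or A260/280 is below 1.8, purify with 1.8× AMPure XP beads and read again. Exclude extracts that remain impure, as they endanger the whole pool.
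5. Use 200 ng per barcode and about 12 samples per MinION flow cell.
6. Remove human reads during analysis. Leave adaptive sampling off, because its slight early lead reverses within hours.

Species are usually apparent within an hour. Resistance genes call for 25× coverage, calculated as the organism's sequenced bases divided by its genome size. Allow 7–8 hours for staphylococci and 15–20 hours for Enterobacterales. Phenotypic susceptibility testing is still required.

The purity cutoffs are empirical, and the supporting evidence is limited to BACT/ALERT bottles and R10.4.1 flow cells. Pilot a few bottles with negative controls, monitor pores, measure h and check identifications against routine culture. Some depletion methods may be harmless, but consider them only if host DNA limits coverage, comparing microbial bases per hour from split samples on separate flow cells. Uncultured blood, which is dominated by host DNA, still requires depletion.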